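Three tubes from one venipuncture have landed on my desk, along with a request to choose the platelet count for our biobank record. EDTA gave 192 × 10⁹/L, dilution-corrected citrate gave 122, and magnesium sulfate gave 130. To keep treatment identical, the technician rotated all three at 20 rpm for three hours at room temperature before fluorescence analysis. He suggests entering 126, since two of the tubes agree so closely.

Agreement means little if both tubes suffered the same loss. Slow, uninterrupted rotation clumps platelets in both citrate and magnesium sulfate. After three hours I should expect citrate to be down about 30%, twice its resting loss and beyond the familiar 10–20% allowance. Magnesium sulfate, though steady in a rack, should be down about a third. EDTA should be nearly unchanged.

I can test that explanation by dividing each result by the fraction expected to remain. Citrate gives 122 / 0.70, or about 175, and magnesium sulfate gives 130 / (2/3), or about 195. Citrate can start about a tenth below EDTA, so all three point to a normal count. Averaging the low pair would simply preserve their shared error.

I will enter the EDTA result provisionally, retain the other measurements with their handling notes, and request a promptly analyzed fresh EDTA sample for confirmation. My back-calculations will be labeled approximate, since the factors have limited support and people differ. To check them here, I can time rotated and unrotated pairs against immediate counts.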